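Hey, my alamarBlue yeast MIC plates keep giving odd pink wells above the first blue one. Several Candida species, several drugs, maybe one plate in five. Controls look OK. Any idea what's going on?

Across several species and drugs, sporadic pipetting errors are my best bet. The pattern helps separate the causes:

1. Scattered pink wells suggest splashes, yeast clumps or missed drug, while a lone blue well may have missed inoculum. Vortex well, check multichannel tips and peel seals gently.
2. Contamination also gives isolated pinks. Streak odd wells on chromogenic and blood agar, and repurify if mixed.
3. Pink at the highest echinocandin concentrations, especially caspofungin, suggests paradoxical growth. Read at 24 hours and take the first blue well.
4. Pink edge wells with low volumes suggest evaporation, so seal and humidify.

Repeat a few affected isolates in duplicate, since errors move around while paradoxical growth recurs. Meanwhile, ignore a single skipped well, reading the MIC above the last growth, and retest anything messier.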